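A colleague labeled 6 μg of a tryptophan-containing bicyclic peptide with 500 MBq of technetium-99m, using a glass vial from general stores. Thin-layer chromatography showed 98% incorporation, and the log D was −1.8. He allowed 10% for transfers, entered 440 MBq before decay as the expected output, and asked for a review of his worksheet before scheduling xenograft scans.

Such incorporation figures come from spotting liquid, so product stuck to the vial never gets counted. Hydrophobic residues can leave over 80% there at this scale, despite the negative log D. He should pencil in under 100 MBq and, since that estimate is uncertain, assay the emptied vial and its contents. Recovery is decay-corrected withdrawn activity over starting activity. If it is low, he should remeasure using silanized glass and 15–30 μg of peptide. Tumor uptake can be best with moderate carrier, so biodistribution should settle the final mass.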